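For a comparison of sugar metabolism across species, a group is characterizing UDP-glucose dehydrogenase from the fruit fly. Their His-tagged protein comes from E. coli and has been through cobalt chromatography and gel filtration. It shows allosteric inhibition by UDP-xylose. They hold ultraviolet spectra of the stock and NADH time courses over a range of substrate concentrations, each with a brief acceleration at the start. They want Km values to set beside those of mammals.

Start from where the protein folded. E. coli contains UDP-4-keto-xylose, a mimic of UDP-xylose. The human enzyme binds it and settles into an inactive hexamer, holding on through salt washes, dialysis and gel filtration. Substrates must then overcome that state. This takes time, giving a lag, and extra substrate, giving inflated Km values, although maximal turnover is hardly affected. An apparent species difference could therefore reflect bound ligand. Evidence beyond the human protein is thin, so the fly enzyme's occupancy must be measured.

Next, consider the spectrum. Protein and nucleotide both absorb, but heat precipitates the protein and frees the nucleotide. Scan imidazole-free stock at about 7 mg/mL, boil for one minute, cool, centrifuge and scan the supernatant. Normalized to 1 cm, Beer's law gives:

Nucleotide (M) = supernatant A262/9,820.

Subunits (M) = (original A280 − supernatant A280)/ε.

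The subtraction removes the nucleotide's contribution. Use the fly protein's own ε, as 50,600 belongs to the human subunit.

If the ratio is substantial, the ligand must be released while the protein is held in place, so that flow carries it away. After confirming on an aliquot that the enzyme tolerates pH 9.2, proceed as follows.

1. Load the cobalt column. Using 50 mM Na/K phosphate, pH 7.8, wash to baseline with 300 mM NaCl plus 5 mM imidazole, next with 1 M NaCl, and last with 10% glycerol.
2. Switch to **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak ends, allowing perhaps 20 column volumes. Exclude glycerol, which would complex borate and reduce the pH.
3. Elute in the phosphate buffer with 300 mM imidazole, and dialyze.
4. Redetermine the ratio, washing further until it approaches zero.

The reasoning makes a testable prediction. Stripping should abolish the lag, and preincubation with UDP-xylose should restore it. For the human enzyme, 1 µM for five minutes suffices. Measure Km on the verified stock, and compare it only with similarly clean preparations.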